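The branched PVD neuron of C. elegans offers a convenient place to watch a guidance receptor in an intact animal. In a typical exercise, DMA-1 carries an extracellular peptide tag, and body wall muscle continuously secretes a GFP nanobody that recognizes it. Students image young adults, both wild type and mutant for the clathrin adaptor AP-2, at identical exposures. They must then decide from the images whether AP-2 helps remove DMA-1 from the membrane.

The usual test looks for brighter mutants, which overlooks the nanobody carried inside with the receptor. Despite quenching and degradation, this accumulated label can outshine the surface, so blocking uptake can dim the neuron.

First compare summed punctate and diffuse green in wild type, using RAB-7 and AP-2 markers to distinguish endosomes from surface clusters. If internal signal dominates, dimmer mutants with fewer puncta support reduced endocytosis, provided receptor expression and nanobody secretion are intact. If surface signal dominates, mutants may brighten. Internal dominance is only inferred for DMA-1, so check it yourself.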